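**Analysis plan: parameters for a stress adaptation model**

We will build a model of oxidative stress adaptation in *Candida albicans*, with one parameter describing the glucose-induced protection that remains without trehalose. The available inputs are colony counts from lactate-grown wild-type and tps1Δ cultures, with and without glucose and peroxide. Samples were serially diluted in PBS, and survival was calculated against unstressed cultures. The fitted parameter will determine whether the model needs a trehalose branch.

Fitting will wait for diluent validation. PBS can kill tps1Δ cells, apparently osmotically, and normalization cancels this only if stressed and unstressed cells suffer equally. Otherwise, the parameter could describe protection that does not exist.

Because no general correction is known, we will hold every strain and treatment in PBS, 1 M sorbitol and growth medium for our longest handling time, then calculate colony recovery relative to medium. If PBS causes losses, we will collect replacement data using validated sorbitol, matched prototrophs and lower peroxide doses for the mutant. The trehalose branch remains meanwhile.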